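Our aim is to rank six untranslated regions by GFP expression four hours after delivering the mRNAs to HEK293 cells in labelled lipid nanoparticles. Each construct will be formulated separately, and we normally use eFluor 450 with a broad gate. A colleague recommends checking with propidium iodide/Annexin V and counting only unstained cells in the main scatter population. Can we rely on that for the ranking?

Broad gating with eFluor 450 admits about half the damaged, low-forward-scatter cells in treated HeLa samples. They contain particles but almost no early GFP, so if HEK293 behaves similarly, a harsher preparation could make a good construct look weak.

Propidium iodide/Annexin V identifies all those HeLa cells. The tighter gate is a sensible first attempt that needs confirming in yours. For each preparation, compare both stains on unfixed aliquots and back-gate particle-positive, GFP-negative "live" cells. If damage appears and the tighter gate excludes it, rank within that gate and report damage separately.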